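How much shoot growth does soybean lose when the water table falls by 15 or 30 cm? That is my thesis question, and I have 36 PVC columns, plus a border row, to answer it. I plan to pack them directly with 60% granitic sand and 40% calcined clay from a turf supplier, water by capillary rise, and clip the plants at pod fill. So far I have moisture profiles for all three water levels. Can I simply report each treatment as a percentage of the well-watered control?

A quick percentage could misstate the cost of drought, because your controls might be stunted too. Soybean grown against bare PVC in wick-watered sand and clay can develop small shoots and shallow roots even at the well-watered setting. You cannot assume that this cancels out in a ratio.

Before packing, fit each column with an open-bottomed polyethylene sleeve, even though you will harvest only shoots. Do the border row as well, since undersized borders cast less shade on their neighbors. The effect is known from just one system, with no established cause or correction factor. Replicated lined and unlined columns, scored for shoot mass and root depth, would show whether it occurs in yours.

Next, take some soybeans all the way to maturity in that turf clay mix. Certain products deliver water well yet leave plants spotted with dead tissue or kill them early, which moisture profiles cannot reveal.

At harvest, open a few controls and look at rooting depth. If growth is poor, check the sleeves, the clay and then surface moisture before calculating percentages.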